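When Legionella lacking the adaptor IcmS exports a protein poorly, a hasty reader decides that the protein needs that adaptor. But in stationary phase these mutants also lose a central secretion component, which depresses export of adaptor-independent cargo too.

Likewise, a shortened protein tail that fails to capture its partner 14-3-3 in cells seems to have lost all affinity. Much affinity can remain, because part of the failure comes from poorer phosphorylation, a prerequisite for binding. Both alterations damage a supporting step as well.

**Exercise.**

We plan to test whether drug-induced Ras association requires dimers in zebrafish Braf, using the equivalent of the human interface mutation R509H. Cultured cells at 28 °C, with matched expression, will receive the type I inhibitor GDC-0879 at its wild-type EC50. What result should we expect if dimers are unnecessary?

**Solution.** Predicting an unchanged response assumes a perfectly selective mutation, whereas interconnected functions are often lost together. The supporting step here, like secretion or phosphorylation above, is getting drug into the pocket. At a half-maximal dose, weaker binding could lower the response even with dimers irrelevant, falsely suggesting that they are required.

Human R509H weakens type I binding about four- to sevenfold while sparing type II binding. Suspect the same in the fish protein, and settle it by measuring each compound's affinity for both purified kinase domains. Raise the dose range accordingly and assay dimers in cells. A lost response counts as evidence only when the mutant still binds drug comparably and no longer dimerizes.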